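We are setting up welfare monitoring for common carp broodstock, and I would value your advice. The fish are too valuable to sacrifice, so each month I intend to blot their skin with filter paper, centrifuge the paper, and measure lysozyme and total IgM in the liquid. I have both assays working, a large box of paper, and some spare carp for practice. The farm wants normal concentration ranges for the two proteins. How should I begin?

Begin by finding out how much of each protein the paper gives back. Otherwise your normal ranges may partly describe the paper, however uniformly you blot. Retention depends on both protein and material: with salmon mucus, wipes tend to spare specific IgM and lose complement C5, whereas gauze does the opposite. Those preferences may not carry over to carp or lysozyme.

Scrape mucus from your spare fish, ideally about twenty. Divide each sample into four 300 µL portions. Put three into 0.45 µm centrifugal filters containing comparable amounts of paper, wipe or gauze, and put the fourth into an empty filter. Spin for ten minutes at 13,000 × g and 4°C.

Run both assays with matched portions on the same plate. Divide each material's concentration by the empty filter's concentration and multiply by 100 to get percentage recovery.

Pick whatever recovers each protein well across dilute and concentrated samples. If the winners differ, blot separate, fixed patches of skin and keep the filtrates apart. Retest whenever you change brands.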